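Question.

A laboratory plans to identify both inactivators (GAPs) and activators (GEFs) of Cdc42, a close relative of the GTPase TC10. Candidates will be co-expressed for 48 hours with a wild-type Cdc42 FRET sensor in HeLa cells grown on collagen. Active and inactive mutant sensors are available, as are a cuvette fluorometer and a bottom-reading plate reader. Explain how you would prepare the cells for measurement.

Model answer. One available route requires separating living cells from their support shortly before assessing them. Cells sense such interventions, and their response may dominate the measurement. Retina dissected from chicks illustrates the danger: corners left by cutting tend to set off a depolarising wave, probably from small injuries, that can shut down light responses throughout the tissue.

Here the intervention would be trypsinization, and the responsive process is GTPase signalling. If it drove the sensor to its floor, GAPs would be falsely scored as negative. Conversely, a sensor already at its ceiling in undisturbed cells would hide GEFs.

An overexpressed TC10 sensor in HEK293T cells does go from near ceiling to floor on trypsinization, so its GAPs are measured attached and its GEFs in suspension. For Cdc42 in HeLa cells this is only a suspicion. I would first measure the acceptor/donor ratio, R, in both preparations, and calculate (R − R_inactive)/(R_active − R_inactive) using identically handled mutants. If both leave room in each direction, either can serve. If attached cells score near one and detached cells near zero, I would screen GAPs on the plate and GEFs in the cuvette, requiring a known regulator to work in each before trusting negatives.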